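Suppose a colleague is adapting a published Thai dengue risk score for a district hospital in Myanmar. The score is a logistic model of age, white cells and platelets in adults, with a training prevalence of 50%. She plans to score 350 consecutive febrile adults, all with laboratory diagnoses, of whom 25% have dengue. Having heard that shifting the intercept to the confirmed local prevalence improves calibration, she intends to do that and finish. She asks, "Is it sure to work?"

No, but it is likely to. With the true prevalence of the whole population being scored, which she has, she can expect a better fit in roughly seven transfers out of ten. Prevalence explains only part of the miscalibration that follows a move.

Her source of prevalence is the right one. Expectation-maximisation on the scores would typically put it about a fifth too high, and averaging them, although less biased, is not dependable for a single hospital.

The shift is logit(0.25) − logit(0.50), where logit(x) = ln[x/(1 − x)]. She should therefore subtract 1.10 from the intercept, which turns a predicted 50% into 25%.

What her plan lacks is a local check, and her 350 patients are enough for it. She should split them into five folds, recalculate the shift from four, and apply it to the fifth, rotating through all five. She should then compare total deviance (−2 × log-likelihood) and calibration plots with those of the published score. If miscalibration persists, refitting the intercept and slope on the original log-odds is the first thing to try. She should keep the shift only if it lowers deviance.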